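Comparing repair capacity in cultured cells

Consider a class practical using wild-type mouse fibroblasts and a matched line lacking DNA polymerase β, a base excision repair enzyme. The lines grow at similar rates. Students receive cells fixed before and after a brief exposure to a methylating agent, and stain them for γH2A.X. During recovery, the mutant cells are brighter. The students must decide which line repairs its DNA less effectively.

First locate the defect in the pathway. Losing the incision enzyme Apex1 can lower the normally strong γH2A.X of proliferating T cells while abasic sites and apoptosis increase. That finding varies among laboratories and needs checking locally with a lesion assay.

Polymerase β works after incision, so these cycling fibroblasts still make breaks but finish repairing them slowly. Interpret the stain conventionally. Exclude apoptotic cells, subtract each line's untreated median from its recovery median, and compare across independent cultures. The mutant's larger remaining signal indicates poorer repair.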